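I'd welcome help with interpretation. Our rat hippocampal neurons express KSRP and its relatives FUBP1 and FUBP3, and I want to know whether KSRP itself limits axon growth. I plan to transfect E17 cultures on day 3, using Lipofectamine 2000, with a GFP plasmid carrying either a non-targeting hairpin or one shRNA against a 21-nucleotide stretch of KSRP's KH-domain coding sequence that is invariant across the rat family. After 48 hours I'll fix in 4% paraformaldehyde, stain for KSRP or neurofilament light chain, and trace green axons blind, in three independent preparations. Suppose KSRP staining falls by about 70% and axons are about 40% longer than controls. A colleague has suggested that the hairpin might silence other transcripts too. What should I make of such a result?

My first question is what else this hairpin can pair with. Any shRNA can repress unrelated transcripts through its seven or so seed nucleotides, but those effects are usually modest, roughly tens of percent. They could alter axon growth, and a non-targeting hairpin would not reveal them, but I see a much more direct problem.

If the target is invariant across the family, FUBP1 and FUBP3 each match at 21 of 21 positions, just as KSRP does. All three are expressed, and the silencing complex will cleave all three. I wouldn't expect them to protect one another by exhausting it, since a plasmid supplies abundant guide and each complex cuts repeatedly. Site accessibility and protein turnover will differ, but if 48 hours removes 70% of KSRP, my rough expectation is that its relatives fall by half or more too.

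That matters because these related RNA-binding proteins may share targets. The 40% gain could come from losing KSRP, either relative, or several together, and KSRP staining cannot separate those possibilities.

I would therefore read the result as longer axons after probable knockdown of the whole family, which does not show that KSRP itself limits growth. Your colleague is right. I would switch to two independent hairpins against divergent KSRP regions, such as the 3′ UTR, confirm that FUBP1 and FUBP3 are spared in green cells, and rescue with hairpin-resistant KSRP at near-normal levels. If selective knockdown lengthens axons and rescue reverses it, you can attribute the effect to KSRP.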